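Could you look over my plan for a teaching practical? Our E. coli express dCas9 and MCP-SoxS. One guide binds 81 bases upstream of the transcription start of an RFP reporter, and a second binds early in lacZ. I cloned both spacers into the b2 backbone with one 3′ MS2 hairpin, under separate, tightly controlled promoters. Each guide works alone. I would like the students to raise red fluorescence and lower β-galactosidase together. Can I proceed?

Yes, proceed with these constructs. Activation is at risk when a plain sgRNA shares dCas9 with an MS2 guide and apparently outcompetes it, even without a target. The remedy is a common scaffold, which yours already have. Your lacZ guide represses because it binds downstream, regardless of recruiting SoxS.

Use moderate induction, and measure both outputs with neither guide, each alone and both induced. Experience differs among labs, and matched guides can still saturate dCas9, so confirm beforehand that inducing a targetless version of the second guide leaves RFP unchanged.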